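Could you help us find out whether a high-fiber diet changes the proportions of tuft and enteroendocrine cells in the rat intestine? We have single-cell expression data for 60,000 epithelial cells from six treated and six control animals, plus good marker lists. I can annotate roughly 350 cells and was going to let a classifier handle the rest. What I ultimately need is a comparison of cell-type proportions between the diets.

Your comparison depends on recognizing those scarce types, so choose the training cells carefully.

1. Screen every sample for doublets.
2. Label about 20 cells, taking turns among the expected types and choosing each type's best remaining cell by mean marker expression.
3. Build a random forest on about 20 principal components.
4. Rank unlabeled cells by the entropy of their predicted probabilities, H = −Σ p log₂ p. Annotate the highest ten, rebuild, and continue to 350.
5. Classify everything, calculate proportions per rat, and compare diets with animals as replicates.

Some cells in step 4 will look messy. Throw out individual artifacts, but stay at the top of the ranking. Dropping to around the 75th percentile in cleaned data is likely to leave you worse off than random labeling.

Make sure both target types get labeled, since a missing type may never register as uncertain. The advantage is unproven with many residual doublets or shaky annotations. If you have a labeled reference, measure it against random selection with matching budgets, using held-out balanced accuracy over about ten splits.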